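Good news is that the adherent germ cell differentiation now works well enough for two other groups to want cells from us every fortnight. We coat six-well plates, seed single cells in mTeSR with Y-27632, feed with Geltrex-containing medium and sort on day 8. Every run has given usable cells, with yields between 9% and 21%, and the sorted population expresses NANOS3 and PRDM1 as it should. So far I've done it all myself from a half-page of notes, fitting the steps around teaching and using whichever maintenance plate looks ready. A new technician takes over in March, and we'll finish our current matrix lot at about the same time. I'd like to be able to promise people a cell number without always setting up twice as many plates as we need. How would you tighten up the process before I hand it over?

I'd standardise two likely sources of variation first: the starting culture and the time of the first Geltrex feed. Replace "whichever plate looks ready" with a fixed passage range, days since splitting, confluence (say 70%) and seeding density.

Add 4% Geltrex 2 hours after seeding, keeping Y-27632 until 24 hours, then feed at fixed times. Long delays favour epiblast-like or amniotic cysts over germ cells. Whether small slips matter is uncertain, so log actual times.

Reserve the next Geltrex lot now and compare it with the old one twice, matched by protein concentration. Have the technician expand your notes while watching you, then do two runs alongside you, so operator and lot don't change together. Bank enough iPSCs to rethaw every two months.

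Log viable sorted cells per plate, since percentages hide differences in recovery. Promise about 80% of your lowest yield over five standardised runs, and set up one spare plate. Also ask both groups to test frozen cells, because banked surplus could cover a poor fortnight.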